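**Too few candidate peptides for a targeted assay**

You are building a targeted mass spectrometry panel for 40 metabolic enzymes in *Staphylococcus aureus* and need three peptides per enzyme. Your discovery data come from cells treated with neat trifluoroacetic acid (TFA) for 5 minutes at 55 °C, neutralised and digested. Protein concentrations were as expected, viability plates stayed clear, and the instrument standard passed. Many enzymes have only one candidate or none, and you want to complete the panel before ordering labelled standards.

**Likely cause:** The extraction may have limited your candidates. With *S. aureus*, brief TFA treatment can leave you with roughly a third of the peptides available through bead-beating. Clear plates and a normal protein assay do not exclude this. Filling the panel with predicted peptides would leave any recovery problem in place.

**Remedy:** Repeat discovery with mechanical lysis before placing the order.

1. Take six aliquots of 2 OD units from a single culture. Prepare three as before.
2. Suspend each remaining aliquot in 500 µL of 2% SDS and hold at 95 °C for 10 minutes.
3. Add 0.1 mm silica beads and beat for 3 × 45 seconds at 6.5 m/s, with 90-second breaks. Collect the supernatant after 5 minutes at 10,000 × g.
4. Bind 20 µg of protein to 150 µg of magnetic SP3 beads in 70% ethanol. Wash three times in 80% ethanol and once in acetonitrile.
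5. Reduce, alkylate and incubate with 1:50 trypsin overnight at 37 °C.
6. Analyse all six at the same peptide load and settings. Leave match-between-runs off, or transferred identifications will flatter the weaker extracts.
7. Compare fully cleaved peptide counts, precision and the fraction of protein-coding genes represented by at least two peptides. Around 35–55% is common in single runs, but let the direct comparison decide.
8. Unless TFA proves comparable, select peptides from the bead-beaten data and use that extraction for the final assay too.

**Cautions:** Harsher acid is no assured fix, as more than 2 minutes at 85 °C hydrolyses protein substantially. After any modification, an unspecific search should still show about 94% or more tryptic peptides. Confirm inactivation separately for the new preparation. Evidence for the shortfall is thin, and your comparison will show its size for your strain and growth phase.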